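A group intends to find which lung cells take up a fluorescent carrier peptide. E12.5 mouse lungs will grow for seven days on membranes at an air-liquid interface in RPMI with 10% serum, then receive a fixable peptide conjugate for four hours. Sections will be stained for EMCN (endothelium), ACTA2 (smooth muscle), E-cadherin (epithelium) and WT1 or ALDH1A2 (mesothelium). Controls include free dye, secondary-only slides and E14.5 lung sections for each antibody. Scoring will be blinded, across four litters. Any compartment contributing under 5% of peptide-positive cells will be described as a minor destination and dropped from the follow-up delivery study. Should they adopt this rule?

Suppose mesothelium comes out at 2% of peptide-positive cells. That could mean it takes up the peptide poorly. It could equally mean that every mesothelial cell is brightly labelled, but a single surface layer supplies very few of the cells in a section. A compartment's share depends on its abundance as well as its uptake, so abundant epithelium could pass the threshold with only a small fraction of its cells labelled.

The week in culture makes this more serious. These explants have no blood flow and sit in serum-supplemented RPMI, with one surface against a membrane and another near air. Endothelium may regress, and mesothelium may be lost or switch off WT1 and ALDH1A2. Either would give a low score even if that compartment takes up peptide avidly in an intact lung. The E14.5 sections show that the antibodies work, but they cannot show that their target cells remain in a day-seven explant. Blinding and four litters would simply make such a loss look reproducible.

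A high score has fewer competing explanations. Free dye addresses uptake driven by the fluorophore, secondary-only slides address staining background and autofluorescence, and a fixable conjugate limits redistribution during processing. Surface cells may benefit from easier access over four hours, but keeping a compartment for further study is a recoverable mistake. Dropping one means the error may never be discovered, and the information needed to avoid that is already on the planned slides.

They should not adopt the rule as written. They should instead score the percentage of each compartment's cells that contain peptide, and count how well each compartment is represented in the explants compared with the E14.5 sections, allowing for the difference in stage. A compartment that is well preserved and rarely labelled across litters can reasonably be dropped. One that is frequently labelled should stay, however small its share of the total. One that is depleted or no longer identifiable should be recorded as not assessed and carried into the delivery study.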